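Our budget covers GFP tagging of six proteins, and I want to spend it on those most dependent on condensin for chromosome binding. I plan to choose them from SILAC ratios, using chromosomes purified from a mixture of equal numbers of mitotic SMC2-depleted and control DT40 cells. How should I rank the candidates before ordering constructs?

Check the unnormalized core histones before ranking anything. With this depletion, mixing cells first makes histones look almost halved although their amount per DNA is unchanged, so a low ratio could send you after the wrong protein. Simply dividing by H4 will not fix the list.

If the histones are down together, prepare the two chromosome samples separately, combine equal DNA measured with PicoGreen, and verify that the histones balance. Then rank by each protein's depleted/control ratio divided by H4's. Order constructs for the strongest reproducible losses in that comparison.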